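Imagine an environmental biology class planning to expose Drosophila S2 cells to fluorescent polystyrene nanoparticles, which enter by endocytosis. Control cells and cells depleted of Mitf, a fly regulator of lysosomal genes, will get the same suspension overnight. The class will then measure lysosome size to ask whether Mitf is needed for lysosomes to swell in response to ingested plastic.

Question 1. Would an absence of swelling in depleted cells answer the question?

No. Cells holding little plastic might also show no swelling. Mouse fibroblasts lacking the related factors TFEB and TFE3 can accumulate less material than wild type. Agreement between laboratories on this is incomplete, and fly cells could differ, so the class must examine its own cultures.

Question 2. Which additional measurement matters most?

The particle load at the endpoint matters most. Remove surface particles, measure lysate fluorescence against particle standards, and calculate exposed minus vehicle content per milligram of protein. Measure dextran accumulation separately, but trust the particle value if they disagree.

Question 3. How should that measurement guide the experiment?

Equal loads allow the planned comparison. If depleted cells hold less, try a grid of concentrations and times, extending higher for them, with matched vehicles. Should overlap prove unreachable, try another delivery method or deplete Mitf after loading. The class should credit Mitf with the swelling only if depleted cells swell less while holding as much plastic as controls.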